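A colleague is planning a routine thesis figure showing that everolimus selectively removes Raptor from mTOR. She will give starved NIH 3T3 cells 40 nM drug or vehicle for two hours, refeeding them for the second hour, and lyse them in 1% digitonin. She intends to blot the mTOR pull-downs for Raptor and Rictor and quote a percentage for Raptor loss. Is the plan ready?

The plan needs an mTOR blot and different expectations. Under these conditions, everolimus lowers Rictor recovery along with Raptor while sparing phospho-AKT S473. Treating Rictor as constant would shrink her estimate of Raptor loss or make a sound pull-down look faulty. She should divide each partner by the mTOR precipitated in its lane, then divide the drug ratio by the refed vehicle ratio. Any claim of selective signaling should rest on phospho-S6 and phospho-AKT S473 in the inputs. Have her plot both partners and describe their decline as reduced recoverable association.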